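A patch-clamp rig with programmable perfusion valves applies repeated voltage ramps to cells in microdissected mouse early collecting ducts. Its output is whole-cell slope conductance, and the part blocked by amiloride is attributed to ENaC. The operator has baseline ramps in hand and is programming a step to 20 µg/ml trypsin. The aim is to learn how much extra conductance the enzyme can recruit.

The usual program waits for a steady conductance and divides it by baseline, but here no steady activated level exists. The response typically crests within 3–5 minutes and then decays, while ENaC activity in this segment also grows without enzyme.

Let G be the amiloride-sensitive conductance and G₀ its baseline. An untreated cell gives G(t)/G₀ = 1 + u(t), where u is spontaneous growth. A treated cell gives 1 + u(t) + a(t), where a is the net contribution of trypsin. Waiting shrinks a and enlarges u, so a stability criterion measures a different mixture in every cell. To isolate a, fix t early and measure u independently.

Program two-minute cycles of removing and restoring 4 µM amiloride, confirming complete washout. Each cycle yields G as unblocked minus blocked conductance. Introduce trypsin into both lines at time zero, and give separate, matched cells an enzyme-free valve switch. Compute R = G(+3 min)/G(−1 min). Then a is estimated by each treated R minus the mean control R.

These times rest on one laboratory's experience, so locate the crest in pilot runs before locking the program.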